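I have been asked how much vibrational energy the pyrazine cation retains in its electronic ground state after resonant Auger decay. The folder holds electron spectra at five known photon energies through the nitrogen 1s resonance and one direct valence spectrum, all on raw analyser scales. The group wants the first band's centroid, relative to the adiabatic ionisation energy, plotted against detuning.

A vibrational origin that dominates direct photoionisation can become unrecognisable on resonance, because the nuclei move before decay. If I zeroed on the first visible peak, I could subtract away the very excitation I am measuring.

I will therefore calibrate the direct spectrum and compare isolated one-hole bands with it at equal resolution, at all five energies. Whichever best keeps its shape supplies my reference peak, however sharp its rivals. Each kinetic axis gets shifted by photon energy minus that peak's direct binding energy minus its measured kinetic energy. Only then will I calculate centroids.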